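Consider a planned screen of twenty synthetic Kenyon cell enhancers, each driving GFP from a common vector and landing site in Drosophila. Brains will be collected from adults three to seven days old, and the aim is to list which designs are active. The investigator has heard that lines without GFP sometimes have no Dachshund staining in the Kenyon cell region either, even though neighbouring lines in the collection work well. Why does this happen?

The two signals can indeed be missing together, even in most or all of a screen's negative lines, but the explanation is unsettled. Perhaps the Kenyon cells have disappeared or taken on another identity, which could conceal a working enhancer. Or the cells could be in place and the enhancer inactive, with Dachshund poorly stained or weakly expressed in that stock. Scoring GFP alone simply assumes that normal cells are present. The following procedure checks that assumption.

1. Process every GFP-negative line in one batch with a positive line and the landing-site stock. One workable protocol uses at least ten brains per line from adults under 10 days old.

2. Fix in 4% formaldehyde for 20 minutes. Block for 3 hours in 5% normal goat serum in PBS with 0.3% Triton X.

3. Incubate overnight at 4 °C with rabbit anti-GFP at 1:1,000 and mouse anti-Dachshund (dac1-1) at 1:250. Wash, then apply spectrally separate secondaries at 1:500 for 2 hours at room temperature.

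4. Include a nuclear stain and a mushroom body marker such as Fas2, with detection that can be distinguished from the other labels.

5. Image the whole depth of the Kenyon cell clusters and compare them with both controls.

6. Look for Dachshund in other neurons of the same brain. If it is absent there too, stain again before interpreting anything.

7. Where the cells and marker look normal, record no detectable enhancer activity at this age.

8. Where the Kenyon cell region specifically lacks both signals, report both as undetectable, without asserting that cells were lost. An outcrossed or independent transformant is the first thing to try.

Finally, calculate a conservative success rate as the number of active lines divided by all twenty. Keep the double negatives in that denominator, but list them as inconclusive, and reserve "inactive" for lines in which the target cells have been seen.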